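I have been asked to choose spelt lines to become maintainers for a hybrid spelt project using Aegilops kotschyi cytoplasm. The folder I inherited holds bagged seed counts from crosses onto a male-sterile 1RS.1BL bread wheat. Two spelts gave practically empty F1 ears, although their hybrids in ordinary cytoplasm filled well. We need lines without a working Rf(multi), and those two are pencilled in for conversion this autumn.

What would I be betting on? I would be assuming that empty F1 ears mean an inactive allele. In bread wheat, such sterility can vanish in the first backcross with no change in restorer dose. If these spelts behave likewise, I could spend seasons converting lines that end up shedding pollen. The well-filled controls only tell me that the cytoplasm is involved.

So I will first use both F1s as females with the tester's 1RS.1BL maintainer. About half the offspring should carry spelt 1B opposite 1RS.1BL, and I can identify them with markers. I will bag their ears and divide seeds by spikelets, plant by plant. The same bench needs the sterile tester, wheat-cytoplasm controls and a known restorer in single dose.

If the carriers match that restorer, at around 2 seeds per spikelet, the spelt has a working allele and comes off my list. If they stay barren, I still want more backcrosses and another tester. The evidence is slight even in bread wheat, so these crosses must tell me whether it applies to my spelts.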